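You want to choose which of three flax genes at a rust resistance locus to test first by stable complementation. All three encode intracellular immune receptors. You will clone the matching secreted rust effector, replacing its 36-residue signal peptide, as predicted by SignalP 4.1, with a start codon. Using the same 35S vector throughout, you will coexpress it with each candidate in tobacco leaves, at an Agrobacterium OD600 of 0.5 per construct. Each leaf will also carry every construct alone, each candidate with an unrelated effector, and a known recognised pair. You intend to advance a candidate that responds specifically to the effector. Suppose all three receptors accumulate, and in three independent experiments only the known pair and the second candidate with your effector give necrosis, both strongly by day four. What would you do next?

Overexpressed immune receptors can kill tobacco cells without any effector, and an effector can be toxic or trigger one of tobacco's own receptors. Here, though, neither the second candidate nor the effector causes necrosis alone. The paired infiltration contains more Agrobacterium than a single construct does, but the same candidate with an unrelated effector carries that same load and stays healthy. Death requires this particular combination, and three independent experiments with controls on each leaf make leaf variation a poor explanation.

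Could I have made the wrong form of the effector? Thirty-six residues is fairly long for a signal peptide, and a mistaken cleavage prediction could remove part of the mature protein. That would trouble me if nothing had responded. Strong, specific necrosis shows that my construct retains enough to be recognised inside the cell, and it is unlikely that trimming created a new specificity for a receptor from precisely the matching locus.

The two silent candidates are less conclusive. Both accumulate, so failed expression is excluded, although either might need a flax partner that tobacco lacks. The effector might also suppress defence while being recognised, hiding a weak response. Any such suppression plainly fails to stop the second candidate, however, and a hidden response elsewhere would not give me a better first choice. I am setting an order of testing, so I do not have to prove the other two inactive.

What remains uncertain is whether recognition under a 35S promoter in tobacco means resistance in flax, where receptor levels are lower and the fungus must deliver the effector itself. Further infiltrations or alternative truncations would take time without settling that. Stable complementation tests it directly.

I am confident in the ranking, and I think resistance is likely. I will advance the second candidate, transforming it under its native promoter into a susceptible flax line, and challenge independent transformants with rust carrying the matching effector.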